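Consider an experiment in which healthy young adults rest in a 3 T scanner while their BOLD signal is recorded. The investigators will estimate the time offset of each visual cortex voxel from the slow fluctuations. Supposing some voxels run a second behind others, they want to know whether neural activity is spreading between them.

**1. Why does the usual approach, reading order from lags after global signal regression, fail?**

Regional vascular response timing can create much of this pattern, and regression doesn't reliably remove it.

**2. What reveals the ambiguity?**

Stimulating all of visual cortex simultaneously produces similar lags, with no traveling trigger.

**3. What should the investigators do?**

Results differ between labs, so they should map wide-field checkerboard lags in the same participants, center both maps within the activated region, and compare pattern and size. Given a correlation near 0.6 and comparable sizes, they should report response timing as a plausible main explanation and withhold the propagation claim.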